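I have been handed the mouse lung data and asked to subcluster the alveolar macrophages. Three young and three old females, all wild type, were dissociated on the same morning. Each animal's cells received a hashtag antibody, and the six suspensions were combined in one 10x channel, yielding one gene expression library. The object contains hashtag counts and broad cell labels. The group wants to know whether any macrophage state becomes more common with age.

My first question is whether anything technical lines up with age. When each condition has its own library, genes such as Cmss1 and Cdk8 can be elevated across one library and produce convincing condition-specific subclusters. With that design, I would exclude them alongside Gm42418 and Malat1, and search unrelated cell types for a shared library shift.

These six mice, however, went through one channel and one expression library. Whatever happened during its preparation happened to young and old cells together. There is no second library to compare, and no library difference that could pass for aging. The standard workflow is appropriate.

1. I will assign cells to mice from the hashtags, discard doublets and unassigned droplets, and review depth and mitochondrial fraction for each animal.

2. I will subset the alveolar macrophages, normalize them, and find variable genes afresh, since the genes that separate broad lung lineages say little about macrophage states.

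3. I will apply our usual exclusion list to the variable features, keeping the counts, and take the top 2,000 remaining genes into scaling and PCA.

4. I will read the leading loadings, build the neighbor graph, and cluster at a few resolutions, keeping groups that have coherent markers. There are no libraries to integrate.

5. I will calculate the fraction of each mouse's macrophages in each cluster. An age-associated state should recur across the old animals, and the hashtags will show directly whether one mouse supplies most of it.

6. I will compare proportions and summed expression counts with the mouse as the replicate, noting that three animals per group gives limited power.

If a gene rises with age in macrophages, endothelium and epithelium alike, I will keep it as a candidate aging effect. I can start on the hashtag assignments today.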